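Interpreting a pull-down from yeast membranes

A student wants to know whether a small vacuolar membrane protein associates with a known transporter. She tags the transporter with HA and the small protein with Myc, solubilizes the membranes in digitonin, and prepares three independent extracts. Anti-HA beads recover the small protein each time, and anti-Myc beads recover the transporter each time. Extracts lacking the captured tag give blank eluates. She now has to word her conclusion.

She should report a specific association, as usual. Trouble arises when recovery runs only one way, as it can for genuine subunits. Membership is then judged chiefly by native gel co-migration, with untagged cells exposing antibody background and the detergent lowered if a candidate's band is missing. Experience with this varies between laboratories, so it needs checking for each complex. Here, however, each protein recovers the other and the controls are clean. There is no negative result to explain, and her pull-downs answer the question she asked.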